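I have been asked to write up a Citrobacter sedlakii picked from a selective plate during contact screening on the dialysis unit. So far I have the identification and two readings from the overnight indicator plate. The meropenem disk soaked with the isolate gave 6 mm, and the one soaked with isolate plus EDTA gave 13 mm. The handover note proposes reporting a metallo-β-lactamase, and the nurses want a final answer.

I cannot confirm that yet. At this heavy inoculum, the species' serine enzyme SED-1 might drain the disk, with EDTA merely suppressing the cells, though the evidence is slim. I will mark the result unconfirmed and get carbapenem MICs and carbapenemase PCR. I will also repeat the assay with imipenem and imipenem-relebactam against serine and metalloenzyme controls, since rescue by relebactam would favor a serine enzyme. Low MICs, negative PCR and even ceftazidime-avibactam susceptibility could still conceal IMP-27, so precautions stay until inhibitor tests or sequencing resolve it.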